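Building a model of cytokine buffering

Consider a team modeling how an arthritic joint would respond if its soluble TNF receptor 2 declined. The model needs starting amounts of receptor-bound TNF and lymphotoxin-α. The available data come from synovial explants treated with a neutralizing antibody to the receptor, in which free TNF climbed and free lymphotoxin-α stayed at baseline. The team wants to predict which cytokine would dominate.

Entering zero for bound lymphotoxin-α could predetermine the prediction. Before turnover, each increase approximates the pool times the fraction displaced, and one antibody may displace ligands unequally despite overlapping sites.

The team should therefore preload immobilized receptor with each cytokine, add antibody or isotype at constant cytokine concentration, wash, and measure retention. With background removed, 1 − (antibody signal / isotype signal) estimates displacement. If lymphotoxin-α stays bound, its pool must be treated as unknown. Because release on a plate may differ from release in tissue, the model's starting amounts should come from direct measurement of complexes.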